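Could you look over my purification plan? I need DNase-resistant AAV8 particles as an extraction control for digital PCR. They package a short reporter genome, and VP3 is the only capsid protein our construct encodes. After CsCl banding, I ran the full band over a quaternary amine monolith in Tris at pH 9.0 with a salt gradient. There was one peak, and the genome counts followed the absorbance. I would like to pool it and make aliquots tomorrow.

Go ahead with that plan. I would question a lone peak if these capsids contained VP1, because particles with its unique N-terminus externalized pass through CsCl and hide in the main peak in magnesium-free buffer. For such an AAV8 vector, I would use 10 mM MgCl₂ to separate them.

Your construct makes no VP1, so that subpopulation cannot form, and a magnesium screen is unnecessary. Combine the genome-rich fractions and bring them to neutral pH today. Tomorrow, exchange the buffer, measure the DNase-resistant titer and freeze single-use aliquots.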